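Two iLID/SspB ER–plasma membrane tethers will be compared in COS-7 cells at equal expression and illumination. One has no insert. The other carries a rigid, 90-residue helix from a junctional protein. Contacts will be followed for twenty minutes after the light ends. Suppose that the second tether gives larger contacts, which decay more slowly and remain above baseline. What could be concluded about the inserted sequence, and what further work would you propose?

The insertion changes two things together: which sequence is present, and how far the molecule extends. Wherever many molecules bridge two surfaces, extension alone may alter the strength of the whole attachment, probably because more bridges can form over a larger footprint. A purely structural piece can then appear to have a binding function.

At about 0.15 nm per residue, this helix adds 13.5 nm, taking the estimated gap from about 9 to nearly 23 nm. Over that range, ordinary rigid spacers make contacts form faster, grow larger, dissolve more slowly and plateau higher. It would be wrong to argue that added length must weaken the contact by lowering effective concentration, and that the sequence must therefore supply a stabilising interaction. The supposed result is just what length predicts. It establishes no special function, and twenty minutes of observation cannot show that the remainder is permanent.

The necessary control is an unrelated rigid helix of the same length, in the same position, at matched expression and light. For all three constructs, segment the plasma membrane partner's channel and record area fraction, mean size and density. Length alone should increase size with little change in number. Follow recovery at non-activating wavelengths, extend the recording, and fit with a free plateau to obtain half-times and residual fractions. Only persistence beyond that of the equally long control would suggest that the junctional sequence contributes something besides reach.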